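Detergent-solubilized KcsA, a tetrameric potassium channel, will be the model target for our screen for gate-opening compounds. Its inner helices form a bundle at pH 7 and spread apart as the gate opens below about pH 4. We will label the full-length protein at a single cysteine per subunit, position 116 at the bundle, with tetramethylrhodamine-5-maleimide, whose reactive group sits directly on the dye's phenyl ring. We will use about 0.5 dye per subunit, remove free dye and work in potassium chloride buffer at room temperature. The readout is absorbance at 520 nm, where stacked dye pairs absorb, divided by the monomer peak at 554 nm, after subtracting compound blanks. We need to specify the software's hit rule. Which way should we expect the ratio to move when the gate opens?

The tempting expectation is that spreading helices pull the dyes apart and lower the ratio. However, the 520 nm band requires two ring systems lying face to face, about 3.5 Å apart, so nearby cysteines help only if the attached dyes can adopt that arrangement.

Our label has very little freedom to do so. The maleimide joins the phenyl ring directly, and that ring is held roughly perpendicular to the xanthene, making a stiff arm about a nanometre long. In the closed channel, the helices pack around the axis near position 116, leaving little room between them for bulky rhodamines. The arms should therefore point outwards, about ninety degrees apart. If each dye sits around 15 Å from the axis, neighbours are about 21 Å apart, too distant to stack.

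Opening separates the attachment points but also creates space for dyes to turn towards one another. In the full-length protein, the cytoplasmic bundle limits the spread, so two arms of that length should still be able to meet. Rhodamines readily associate in water at such high local concentrations, which would favour more stacking in the open state.

Partial labelling should not change the direction. With half the sites randomly occupied, eleven of sixteen tetramers carry at least two dyes, and singly labelled channels merely dilute the response. Acid could affect an open reference independently of gating, but tetramethylrhodamine absorbance is fairly insensitive to pH between 4 and 7. Compounds are more troublesome, because one that binds the dye could change its spectrum in a way that compound blanks cannot remove.

We should expect the 520/554 ratio to rise on opening, and provisionally score increases as hits. Our confidence is only moderate, since the dye orientations are inferred. Before locking the rule, we should confirm its sign and threshold with our labelled protein at pH 7 and just below pH 4, and afterwards counterscreen hits against thiol-quenched dye in the same detergent.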